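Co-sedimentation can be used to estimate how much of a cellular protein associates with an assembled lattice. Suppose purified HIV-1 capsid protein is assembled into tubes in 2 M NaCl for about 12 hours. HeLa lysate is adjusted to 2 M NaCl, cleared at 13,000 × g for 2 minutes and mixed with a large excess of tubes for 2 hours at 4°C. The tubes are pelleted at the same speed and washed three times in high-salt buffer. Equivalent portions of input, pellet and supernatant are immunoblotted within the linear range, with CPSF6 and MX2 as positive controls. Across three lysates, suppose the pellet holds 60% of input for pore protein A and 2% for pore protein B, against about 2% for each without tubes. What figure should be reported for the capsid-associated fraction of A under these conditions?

The first consideration is what else could carry A into the pellet. Although 2 M NaCl keeps the capsid tubes assembled, it can also salt out proteins, and a brief clearing spin would not remove aggregates that form during two subsequent hours in the cold. Protein could likewise stick to the plastic and be recovered in sample buffer. However, the sample without tubes experiences the same salt, temperature, surfaces and spins, and these together deliver only about 2% of input.

The tubes themselves add a large protein surface and a pellet that holds liquid, neither of which that control reproduces. Indiscriminate trapping or adsorption would need to retain more than half of the input through three washes to explain the result. Carried-over liquid is diluted at each wash, and protein B, in the same lysate and the same pellet, stays at 2% with or without tubes. General trapping is therefore negligible. B cannot exclude an affinity peculiar to A, but such an affinity would still be association with the lattice under these conditions.

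The high-salt washes could also strip away some bound A, since salt weakens electrostatic contacts and fresh buffer allows dissociation. Any loss would show as a shortfall when pellet and supernatant are summed against input. Nothing given suggests a large loss, and the assay is defined by what survives washing. The excess of tubes makes limiting capacity unlikely, while equivalent loading within the linear range makes the percentages directly comparable.

The figure to report is about 58% of input A, obtained by subtracting the 2% background from the 60% pelleted, with B showing no association above background. This is the fraction of A in cleared lysate that remains associated with capsid tubes, directly or through partners, in 2 M NaCl after washing.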